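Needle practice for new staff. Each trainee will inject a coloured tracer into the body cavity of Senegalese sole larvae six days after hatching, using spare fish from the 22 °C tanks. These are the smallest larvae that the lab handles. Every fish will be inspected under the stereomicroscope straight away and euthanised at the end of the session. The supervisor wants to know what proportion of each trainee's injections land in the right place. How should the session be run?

1. Inspect each larva immediately after injection, and count a success only if the tracer lies within the body cavity. Placement is the whole outcome, and leakage is easiest to see at once.
2. Use the day 6 larvae as scheduled. When we transplant thawed testicular cells, we wait for the onset of metamorphosis, around day 10, as that more than doubles the share carrying cells three weeks later. This session involves only tracer and ends the same day, so that timing has no bearing on it.
3. Prepare needles with a 40–60 µm opening and calibrate them to about 13 nL, so that trainees learn with the working volume.
4. Anaesthetise a few larvae at a time for one minute in 75 mg/L MS-222 in seawater. Small groups keep fish from waiting under anaesthetic.
5. Record misses, leaks and gut punctures separately, since each calls for a different correction.
6. Divide successful placements by all attempts, so that failures stay in the count. Euthanise the larvae by the approved method and enter the proportion in the training record.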